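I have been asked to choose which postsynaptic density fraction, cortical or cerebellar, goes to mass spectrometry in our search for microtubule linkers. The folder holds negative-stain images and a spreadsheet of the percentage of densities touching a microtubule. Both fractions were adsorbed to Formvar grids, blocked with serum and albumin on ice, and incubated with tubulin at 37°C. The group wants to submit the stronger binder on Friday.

The ranking only means something if the densities, rather than the film, held those microtubules. Formvar blocked only on ice can remain sticky at 37°C, and stuck filaments touch particles by chance. Both percentages could be inflated by an unknown amount, so I need new grids before choosing.

After the cold blocks and a cold tubulin-buffer rinse, I will block again for 15 minutes at 37°C in 10% goat serum with 1:100 protease inhibitors, rinse briefly, and then add tubulin. Warming may uncover fresh sites, which plain warm buffer would leave uncoated.

That explanation is unproven and the support is mostly qualitative, so I will first count microtubules per random field on sample-free grids. An unblocked grid will confirm polymerization, a cold-blocked grid will show the old procedure's background, and a grid blocked at both temperatures should be almost empty. Otherwise, I will lengthen the warm block and retest.

Then I will compare each fraction with identically blocked latex beads of similar size, and nominate one only if its contacts exceed that baseline.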